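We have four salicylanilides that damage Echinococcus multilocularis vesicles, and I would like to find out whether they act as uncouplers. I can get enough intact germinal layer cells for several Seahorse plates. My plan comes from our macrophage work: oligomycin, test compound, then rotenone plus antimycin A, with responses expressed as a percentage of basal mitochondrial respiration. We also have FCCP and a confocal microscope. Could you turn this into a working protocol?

The main change concerns your denominator. In these cells, rotenone plus antimycin A can leave the oxygen consumption rate (OCR) unchanged even though uncouplers raise it. Your calculated basal mitochondrial respiration would then be near zero, making the percentages meaningless. Plan to use each well's own rate just before the compound goes in.

1. Attach about 100 µg of protein's worth of cells per well to adhesive-coated plates. Use Seahorse DMEM containing 10 mM glucose, 1 mM pyruvate and 2 mM glutamine.
2. Run the inhibitor pair against vehicle first, using your macrophages to verify the stocks. The insensitivity is unexplained and rests on one laboratory's observation. If your parasite cells show it, remove both the injection and the subtraction. If OCR drops to a clear plateau, you can correct as usual.
3. Titrate FCCP between 0.05 and 1.6 µM, expecting the best response around 0.4–0.5 µM. Titrate each salicylanilide too, as it may need several times more.
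4. Measure baseline, add oligomycin to 1.5 µM, and then give separate wells a candidate, FCCP or matched DMSO.
5. Calculate (OCR after − OCR before) / OCR before across that final injection. Make sure the earlier reading comfortably exceeds that of cell-free wells.
6. Complete at least three independent experiments, with FCCP and DMSO on each plate. State the concentration behind every peak, since equally high peaks can conceal different potencies.
7. For confirmation, expose cells to candidates for one hour, initially at 10 µM, alongside both controls. Add 0.1 µM TMRE for 30 minutes, wash, and image around 30 aggregates per condition. Express each aggregate's integrated fluorescence per unit area.

A compound that raises OCR and dims TMRE, indicating lost membrane potential, is behaving as an uncoupler. Do not discard it because the inhibitors fail to abolish its effect or because the mitochondria look normal by electron microscopy.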